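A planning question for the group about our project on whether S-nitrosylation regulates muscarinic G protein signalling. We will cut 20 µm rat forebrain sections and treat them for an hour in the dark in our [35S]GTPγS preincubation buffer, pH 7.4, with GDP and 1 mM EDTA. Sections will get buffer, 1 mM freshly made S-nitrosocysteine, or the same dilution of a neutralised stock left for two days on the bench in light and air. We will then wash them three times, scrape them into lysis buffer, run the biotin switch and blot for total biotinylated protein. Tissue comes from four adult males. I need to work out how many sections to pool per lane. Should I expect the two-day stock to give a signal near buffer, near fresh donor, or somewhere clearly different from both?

The aged stock could resemble fresh donor if enough S-nitrosocysteine survived. Even 1% would deliver 10 µM, which might label detectably, but retaining that much after 48 hours requires a half-life of about seven hours. In neutral solution without a chelator, the typical half-life is minutes to an hour or two, and light speeds the loss. Even two hours allows 24 halvings, leaving less than a nanomolar. Your EDTA would slow metal-catalysed decay, but as described it is in the section buffer and meets the stock only after ageing.

That leaves the products, at most about 0.5 mM cystine and roughly 1 mM nitrite with some nitrate. Nitrite nitrosates thiols through nitrous acid, whose pKa is about 3.3, so at pH 7.4 only around 0.1 µM is in that form. This competes poorly with 1 mM of a direct transnitrosating agent. Tissue haem proteins can reduce nitrite to NO, but that is slow in aerated buffer. Carryover would matter if the lysate were acidified, but three washes followed by a normal, near-neutral biotin switch give it little opportunity.

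Cystine is plentiful enough to form mixed disulfides with protein thiols, so the aged stock may not be inert towards receptors or G proteins. To appear on this blot, though, those disulfides must be reopened, and ascorbate reduces them poorly compared with nitrosothiols. Free thiols that escape blocking will give background, but that also applies to the buffer lane.

For pooling, I assume a coronal section of about 1 cm², which at 20 µm is 2 mg of tissue and roughly 200 µg of protein. Allowing for half to be lost in washing, scraping and precipitation, five sections give about 500 µg. That is a workable reaction and far more than the typical 20 to 30 µg loaded for a total biotin blot. Further pooling would not separate two lanes that share the same background.

I am fairly confident that the two-day stock will read near buffer, with fresh donor well above both. Pool about five sections per condition from each rat, keep the four animals as separate replicates, and load equal protein.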